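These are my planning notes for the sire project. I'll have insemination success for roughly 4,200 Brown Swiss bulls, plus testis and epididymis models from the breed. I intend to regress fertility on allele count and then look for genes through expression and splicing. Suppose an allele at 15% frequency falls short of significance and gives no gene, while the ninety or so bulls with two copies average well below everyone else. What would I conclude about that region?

I need to rescan with recessive coding and carry those statistics into the gene tests before concluding anything. Under Hardy-Weinberg proportions, counting alleles keeps about 2q/(1+q) of a fully recessive chi-square signal, roughly a quarter at my frequency. My empty region could simply reflect lost power. For this breed and trait, recoding exposes missed loci, and S-PrediXcan and colocalization return candidates there despite the dosage-based models.

I'll try 1/0/0 and 0/0/1 for reference homozygote, heterozygote and alternate homozygote, wherever minor allele and tested homozygote frequencies exceed 0.5%. Each variant gets whichever result has the lower P value, with 1/0/0 effects negated. Then I'll run both tools on the additive and recessive files, changing nothing else.

Any gene unique to the recessive file means rerunning the scans, selection and S-PrediXcan on null traits simulated with my bulls' relatedness. Inflation would call for empirical cutoffs. A clean null would support the P values without establishing cause. I'll shortlist the surviving genes with PP.H4 above 0.8 and PP.H3 below 0.5.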